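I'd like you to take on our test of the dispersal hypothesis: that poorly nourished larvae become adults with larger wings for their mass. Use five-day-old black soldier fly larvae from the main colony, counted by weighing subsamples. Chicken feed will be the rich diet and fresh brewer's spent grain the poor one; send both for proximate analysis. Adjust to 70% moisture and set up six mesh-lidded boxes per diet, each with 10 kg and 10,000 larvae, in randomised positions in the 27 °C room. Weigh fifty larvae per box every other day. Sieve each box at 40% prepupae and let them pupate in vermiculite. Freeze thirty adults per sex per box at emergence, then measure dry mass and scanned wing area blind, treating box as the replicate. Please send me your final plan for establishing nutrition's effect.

To credit nutrition with a change in wings, we need to know what else differs between the boxes. Counting by weight introduces some density error, but it should affect both diets alike. Sieving at 40% prepupae favours faster developers, though it applies the same developmental criterion to each diet. Freezing at emergence, once wings have expanded, prevents adult water intake and reserve use from muddying mass. Spent grain can be rich in protein, but it is fibrous and low in starch, and proximate analysis and growth curves will show whether it is really poorer.

Then we come to heat. Ten thousand larvae in 10 kg of wet feed, together with their microbes, behave like a small compost heap. As a rough estimate, the substrate could run 5 to 15 degrees above the room. Starchy chicken feed and porous spent grain will probably differ in how much heat they generate, when it peaks and how quickly it escapes. Randomising positions cannot remove this, because the heat follows the diet.

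That matters because developmental temperature itself alters insect size and proportions, with cooler rearing often giving flies larger wings for their mass. If the grain boxes run cooler, we could get exactly the predicted result without nutrition being its direct cause. All six boxes might agree, and nothing we currently measure would reveal the problem. Recording temperature alone would not rescue us either, since we cannot separate two variables that move together.

My final plan keeps the diets, replication and measurements, comparing wing area at a given dry mass within each sex, with two changes. We will use shallow, smaller boxes at the same feed per larva, adjusting cooling in a short pilot until the diets stay within roughly one degree. We will also log temperature inside every box's feeding mass throughout. I am confident that self-heating poses a real risk of confounding at the original scale, though unsure of its size or direction.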